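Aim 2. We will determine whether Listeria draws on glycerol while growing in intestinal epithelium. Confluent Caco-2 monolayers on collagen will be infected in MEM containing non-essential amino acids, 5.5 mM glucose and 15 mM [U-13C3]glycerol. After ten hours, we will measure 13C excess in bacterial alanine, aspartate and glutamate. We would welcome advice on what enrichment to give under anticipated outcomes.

Review. This aim assumes that a compound added to the medium will be available within a cell that has its main energy source beside it. Yet cells often neglect secondary nutrients while the main one lasts, and whatever lives in them is then cut off from the label. If glucose has that effect on Caco-2 cells, you will find little or no enrichment, and may claim that Listeria eats differently in epithelium when the tracer simply never arrived.

I wouldn't promise a figure yet. In J774A.1 macrophages, 2.5 mM glucose, under half your concentration, can abolish glycerol labelling of host and bacteria despite healthy cultures, probably by limiting uptake. The evidence is narrow, and pyruvate labels the host despite glucose, so your case needs testing.

Please add a pilot with and without glucose. Grow the monolayers normally, wash at infection, and give one set glucose-free medium with 20 mM labelled glycerol and 2 mM glutamine. Give the other the same plus glucose. Harvest at about six hours, compare viability and bacterial counts, and analyse host protein too. If only the glucose-free set labels, build the aim on that schedule.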